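Can a control spoil a comparison? In serum-free fibroblasts, CLR03, the supposedly inactive version of the inhibitor CLR01, reduces viability at doses where CLR01 doesn't. Sick control cells give less signal, so real inhibition looks weak beside them.

Similarly, light delivered to the brain just before and during a maze test can abolish a mouse's preference for the unfamiliar arm, even without any light-sensitive protein, possibly by distraction. In both cases, the controls have already moved towards the expected deficit.

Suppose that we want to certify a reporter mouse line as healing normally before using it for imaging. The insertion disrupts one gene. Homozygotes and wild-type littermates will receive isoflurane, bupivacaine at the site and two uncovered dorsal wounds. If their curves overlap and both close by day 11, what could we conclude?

Our standard of normal would come from treated animals, which may already be impaired. Bupivacaine resembles the maze light in reaching both groups, and slowed wild types would, like sick fibroblasts, set the bar too low. We might certify a defective line.

Local bupivacaine can retard early closure and conceal a genotype effect while leaving the closure day intact. Not every laboratory finds this, so check before certifying:

1. Record only that no difference was detected under bupivacaine, which may mask one.
2. Repeat with each genotype randomised concurrently to bupivacaine or saline. Give all arms alternative analgesia agreed with veterinary staff.
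3. Divide daily areas by the day 0 area, and calculate each mouse's area under the curve for days 0–5.
4. Compare the two genotype gaps, with confidence intervals, and judge the line on the saline arms.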